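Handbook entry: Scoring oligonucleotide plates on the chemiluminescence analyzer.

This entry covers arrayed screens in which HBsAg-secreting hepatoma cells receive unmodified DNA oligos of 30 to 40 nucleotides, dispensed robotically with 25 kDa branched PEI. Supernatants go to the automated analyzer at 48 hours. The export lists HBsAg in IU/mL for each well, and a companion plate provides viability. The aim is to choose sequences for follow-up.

1. Put non-targeting complexes on every plate, matching the library's lengths, strandedness, backbone, dose and PEI-to-DNA mass ratio. Such complexes can themselves cut HBsAg output by around half, so scoring against untreated wells could make every sequence a hit.
2. Do not use reagent-only, DNA-only or plasmid-transfected wells as the reference. The suppression requires short DNA and PEI together.
3. Score each well as 1 − T/C, dividing its concentration T by the mean C of its matched controls. List both against untreated wells too, because the score assumes multiplicative effects.
4. Retest hits and controls across the same dilutions, because reducing the dose may leave the background intact.
5. Confirm hits with a second carrier, checking fluorescent oligo uptake so that failed delivery is not mistaken for inactivity.
6. Require lower target RNA than in the matched control for any sequence meant to degrade it. Healthy cells and steady HBeAg do not prove specificity.
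7. Track control values for each cell line, since the size of this background has been little studied across lines.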